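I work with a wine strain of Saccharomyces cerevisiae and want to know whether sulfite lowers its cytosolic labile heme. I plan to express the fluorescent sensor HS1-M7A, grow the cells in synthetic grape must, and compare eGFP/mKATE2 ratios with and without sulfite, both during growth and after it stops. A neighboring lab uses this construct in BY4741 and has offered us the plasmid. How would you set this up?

Establish your HAP1 genotype and request HS1 as well. M7A's familiar 20-60% occupancy reflects BY4741's defective HAP1. In laboratory strains growing exponentially on synthetic glucose, functional Hap1 often leaves M7A below 10%, with little room to fall, though sometimes it reaches 40%. Wine strains and stationary phase need their own check.

Read both sensors untreated at each growth stage, and repeat on another day. Prepare empty references by growing cells for 14-16 hours in 500 μM succinylacetone. For full references, incubate for 30 minutes at 30 °C with 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, then wash. Convert each ratio R to occupancy as (R − R_empty)/(R_full − R_empty).

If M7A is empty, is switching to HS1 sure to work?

No. Its advantage is inferred from its fuller baseline, so test it by partially depleting heme with lower succinylacetone doses.

Keep M7A if it clears both limits by more than replicate noise. If it is at its floor, run the sulfite experiment with HS1, provided HS1 is well loaded and passes that test.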